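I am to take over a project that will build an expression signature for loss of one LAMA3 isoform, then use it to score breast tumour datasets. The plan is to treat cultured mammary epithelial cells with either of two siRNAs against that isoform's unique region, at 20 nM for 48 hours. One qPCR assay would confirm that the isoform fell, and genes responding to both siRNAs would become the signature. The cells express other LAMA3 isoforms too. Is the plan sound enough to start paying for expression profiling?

The usual approach is to confirm that the target fell and assume that transcripts lacking the siRNA site stayed put, but that assumption is unsafe here. In mammary epithelial cultures, an siRNA against one LAMA3 isoform can reproducibly push its siblings up or down. They nearly always move less than the target, yet my signature could still include genes responding to them. Every tumour score would inherit that mistake.

So what matters most is measuring all the isoforms for each siRNA before profiling.

First, I'll list the expressed isoforms and get primers for each, plus a pair for a shared region. That is a small expense.

Second, I'll expand to four siRNAs, transfected separately. Two can agree on an outcome that others fail to reproduce. Four is practical, though not proven to be enough.

Third, I'll do three independent transfections with mock and non-targeting controls, keeping to 20 nM and 48 hours, and run each assay in technical triplicate. I'll keep the results separate by siRNA, since averaging could cancel opposite shifts.

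Fourth, I'll look at the pattern. Nobody knows why siblings move, so it only guides my next attempt. If they move alike throughout, I'll suspect a response to target loss and try rescue or depletion without RNAi. If they differ, I'll suspect off-target effects and start with a lower dose or seed-matched controls.

Fifth, I'll include sibling knockdowns and a whole-gene pool beside the non-targeting control in the profiling, all at one dose. That may expose responses peculiar to my isoform, although it won't disentangle target loss from sibling shifts.

The qPCR will decide what I call the signature. Siblings within control variation let me tie it to selective mRNA knockdown under these conditions. Siblings down as far as the target make it a whole-gene signature. Any rise or lesser fall makes it the signature of a skewed ratio, possibly driven partly by siblings. I'll hold the profiling order until I know which I have.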